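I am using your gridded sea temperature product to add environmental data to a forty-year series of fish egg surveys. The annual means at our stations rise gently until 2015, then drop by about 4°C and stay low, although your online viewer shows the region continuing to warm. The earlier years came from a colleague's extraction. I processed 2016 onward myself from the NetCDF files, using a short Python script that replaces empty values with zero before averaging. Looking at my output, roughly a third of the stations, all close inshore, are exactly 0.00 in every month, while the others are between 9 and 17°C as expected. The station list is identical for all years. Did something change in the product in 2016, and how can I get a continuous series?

The drop almost certainly comes from your script, not a product change. Your inshore stations probably fall in cells masked as land, and those empty values became 0°C. Setting a third of the stations to zero when the rest average about 12°C lowers the mean by 4°C, just as you see.

Remove the zero replacement and keep empty values as NaN, which xarray does by default. Plot the stations over one month's grid to confirm that the affected ones sit in masked cells. Don't simply skip them when averaging, because losing the inshore stations from 2016 would leave a smaller artificial step.

Ask your colleague how they handled those stations. If you can't find out, assign each to its nearest valid sea cell, within one or two cell widths, checking that it isn't across a headland. An ordinary nearest-neighbour lookup will just return the land cell again. Save the chosen cells and distances, then re-extract all forty years with one script and product version. Compare a few years before 2016 with your colleague's values: the offshore stations should agree closely.

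For stations in estuaries or far from a valid cell, use survey temperature measurements or a finer coastal product, or exclude them from every year. Offshore cells can understate the seasonal range in shallow water, which matters for spawning times.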